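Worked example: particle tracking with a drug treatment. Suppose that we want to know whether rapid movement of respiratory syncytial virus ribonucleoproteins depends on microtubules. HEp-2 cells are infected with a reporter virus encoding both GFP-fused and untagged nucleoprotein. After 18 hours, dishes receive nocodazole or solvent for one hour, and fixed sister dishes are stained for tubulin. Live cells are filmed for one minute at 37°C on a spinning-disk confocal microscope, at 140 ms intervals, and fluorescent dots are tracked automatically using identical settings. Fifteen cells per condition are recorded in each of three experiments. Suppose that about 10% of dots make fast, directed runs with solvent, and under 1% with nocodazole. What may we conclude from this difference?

We may conclude that the fast, directed movement of these ribonucleoproteins depends largely on intact microtubules, provided that the sister dishes show the expected loss of the network and the fall appears in all three experiments.

Nocodazole depolymerizes microtubules, removing the tracks used by kinesin and dynein. A drop from about 10% to under 1% means that at least nine-tenths of the running fraction has been lost. The solvent control, common tracking settings and short treatment support a direct effect on transport. The three experiments, rather than the individual dots, should serve as the replicates.

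One might ask whether GFP-fused nucleoprotein impairs the virus enough to make its particles unrepresentative. The tag could lower viral yield, although the untagged protein is there to support normal encapsidation. However, both groups carry the same virus and develop identically for 18 hours before treatment, so slower multiplication cannot create the difference between them. To mislead us about the mechanism, the tag would have to confer microtubule transport on particles that normally move another way. A partial defect would much more plausibly mean fewer particles or fewer runs, and the controls still show plenty of runs to measure.

Nor is it surprising that only a tenth of the dots run, since motor-driven cargo often pauses and each film lasts just one minute. These ribonucleoproteins need microtubules for the great majority of their rapid runs.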